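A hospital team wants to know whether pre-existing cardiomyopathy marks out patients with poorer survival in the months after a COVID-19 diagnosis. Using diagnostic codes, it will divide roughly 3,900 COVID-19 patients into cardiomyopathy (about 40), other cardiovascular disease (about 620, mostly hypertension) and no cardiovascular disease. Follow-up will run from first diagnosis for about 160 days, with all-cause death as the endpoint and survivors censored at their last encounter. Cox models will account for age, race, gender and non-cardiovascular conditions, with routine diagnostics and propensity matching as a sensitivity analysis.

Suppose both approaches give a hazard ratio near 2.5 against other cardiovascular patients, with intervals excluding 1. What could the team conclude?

The question is prognostic, so cardiomyopathy need only identify patients who fare worse. Some of the excess mortality would probably occur without COVID-19, and some may reflect associated heart failure or frailty, but neither would undermine its value as a marker.

The timing of the codes matters more directly. If cardiomyopathy arising during severe infection were counted as pre-existing, the group would be enriched for patients already deteriorating. With only about 40 patients, several misclassified deaths could shift the estimate appreciably. However, the plan concerns pre-existing disease, and requiring codes to predate the infection deals with this simply.

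Censoring at the last encounter could also distort the comparison. Patients who recover may disappear from the records early, while those with cardiomyopathy keep attending. That would tend to inflate apparent mortality among the comparators and shrink the ratio. Creating a ratio of 2.5 would instead require something like most comparator deaths going unrecorded while cardiomyopathy deaths were captured, which is unlikely when both groups have cardiovascular diagnoses in the same hospital system.

The team could reasonably conclude that pre-existing cardiomyopathy marks poorer survival over roughly five months after COVID-19 diagnosis, with an adjusted death hazard about 2.5 times that of other cardiovascular patients, most of whom have hypertension. The small group makes the magnitude imprecise, and matching shows robustness to the modelling approach without providing independent replication. The result would not establish that cardiomyopathy caused the deaths or that the excess is specific to COVID-19.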